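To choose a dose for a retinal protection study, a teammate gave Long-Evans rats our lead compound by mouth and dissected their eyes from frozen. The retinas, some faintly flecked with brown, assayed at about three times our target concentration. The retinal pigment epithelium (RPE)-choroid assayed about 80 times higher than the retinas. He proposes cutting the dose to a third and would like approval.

The brown flecks matter, because they come from tissue at least 80 times richer in drug. If RPE-choroid made up just 1% of a retinal sample's mass, it would supply about 80% of the measured drug. The retina could already be below target, so the dose cut should wait.

Melanin absorbance cannot rescue these samples, since it only detects contamination from about 1% upward. He needs new eyes, lightly fixed so that the retina releases more cleanly.

He should sample the fluids in situ, enucleate, and give each globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. After blotting it and removing the front of the eye, lens and vitreous, he can lift the retina from the quartered cup, reject badly flecked pieces and check the separation by histology.

Fixation probably costs little drug in this pigmented strain, but each compound needs checking. He should compare combined retina, RPE-choroid and sclera between fixed and fresh partner eyes, remembering that agreement cannot rule out redistribution. The new retinal values should then guide the dose.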